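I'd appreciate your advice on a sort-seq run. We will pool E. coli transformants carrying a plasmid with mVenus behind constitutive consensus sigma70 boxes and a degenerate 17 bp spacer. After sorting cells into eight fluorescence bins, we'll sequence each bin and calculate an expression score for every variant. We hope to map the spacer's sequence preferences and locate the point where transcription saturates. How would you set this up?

Build two control libraries and sequence all three unsorted pools before you book the sorter. One control is your spacer pool without promoter boxes, and the other has 15 bp spacers. Use matched DNA amounts and competent cells, and plate an aliquot of each to compare yields. Then compare motif frequencies, position by position, among the pools and with chance.

The sorter only sees what came through cloning. With this reporter on p15A, most recovered clones carry the extended −10 motif, against one in sixteen by chance. The controls will check your backbone. Both bright and dim clones are enriched, so comparisons between bins miss the bias at any read depth. Weakening the ribosome binding site is no dependable safeguard either.

If yields and composition agree, score the bins as usual. Skew without boxes suggests synthesis or cloning bias, while low yield alone means repeating the assembly.

If only the 17 bp promoter pool is skewed, treat it as selected even at normal yield. Its plateau could reflect either saturation or lost variants, so present the map as describing recovered promoters and give the top score as a lower bound.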